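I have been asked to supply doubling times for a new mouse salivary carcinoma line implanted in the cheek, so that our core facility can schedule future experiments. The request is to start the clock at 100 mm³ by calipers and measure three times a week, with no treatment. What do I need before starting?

My doubling times could be wrong if that first volume is mostly normal cheek. With irradiated P029 cheek tumors and a single unblinded measurer, such readings often mean barely any tumor on CT, and calipers catch around 60% of CT change. I can't assume that applies to this untreated line. I'll shuffle implanted mice with vehicle-injected ones and have a colleague, ignorant of status and history, measure twice, reshuffling in between and entering zero for nothing palpable. Overlap will rule out my caliper starting point. Even with reproducible separation, I'll image baselines before computing doublings.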